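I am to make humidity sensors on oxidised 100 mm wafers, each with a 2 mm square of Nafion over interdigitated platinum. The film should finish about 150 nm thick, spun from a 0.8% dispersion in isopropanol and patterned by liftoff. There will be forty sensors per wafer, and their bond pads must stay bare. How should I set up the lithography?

The specification tells me what remains after drying, but the mask first has to deal with something that is nearly all solvent. A step that towers over a finished coating can lie far below the surface of the liquid that delivers it. If it stays covered until that liquid stops flowing, the solids probably set as one sheet across it. A wall that emerges earlier would let them separate.

My dispersion is about 0.3% solids by volume, so 150 nm divided by 0.003 gives roughly 50 µm of liquid. Our everyday 1.5 µm resist, apparently a tenfold margin, would be submerged for almost all of the drying. I could end up with squares attached to the waste film, and lose sensors when it lifts.

So I will start with 15–20 µm of AZ 4620, about a hundred times the dry film, to isolate each square in a deep well. That figure comes from one laboratory's experience, and the minimum is unknown. I will mix one part 5% Nafion with five parts isopropanol, spin at 750–1000 rpm for 3–10 seconds, and cure for 20 minutes at 120 °C in a convection oven. A coupon goes first, to establish how the baked resist strips and to check thickness, rims and missing squares. If Nafion bridges the walls, I will deposit less and keep the resist thick.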